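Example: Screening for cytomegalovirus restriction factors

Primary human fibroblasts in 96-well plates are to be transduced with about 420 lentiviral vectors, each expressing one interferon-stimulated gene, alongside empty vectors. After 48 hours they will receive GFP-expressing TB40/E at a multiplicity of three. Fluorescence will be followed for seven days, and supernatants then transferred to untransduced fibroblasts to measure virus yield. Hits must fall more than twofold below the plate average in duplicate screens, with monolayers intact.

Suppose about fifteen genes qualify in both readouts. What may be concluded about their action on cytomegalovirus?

I first ask what separates a hit well from the plate average. Lentiviral exposure is shared, so its general effects should largely cancel, and a few inhibitors will barely shift the average. Intact monolayers make gross cell loss an unlikely explanation.

What doesn't cancel is signalling triggered by the inserted gene. Interferon-stimulated genes include sensors, adaptors and transcription factors, such as cGAS, RIG-I and IRF1. Primary fibroblasts can make and respond to interferon, and 48 hours is ample for such a gene to switch on hundreds of others. That could easily give twofold inhibition, and these broad activators are likely to be enriched among my hits.

Does the yield assay separate them from direct effectors? It doesn't, because either kind lowers both fluorescence and progeny. Secreted interferon would also travel with the supernatant and could inhibit infection of the indicator cells.

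I would conclude that these fifteen genes reduce cytomegalovirus replication when overexpressed, with some probably acting through general antiviral signalling. I couldn't yet call them direct restriction factors. I would check for interferon-response induction without virus, retest in STAT1-deficient and IRF3-deficient cells, remembering that IRF1 can bypass both, and knock out the remaining candidates to test their endogenous roles.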